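When the time allowed is set by fast responders, slow ones get recorded as weak or absent. I've just read two examples.

Chemically stimulated horse blood gives off light as its neutrophils produce oxidants, peaking much later than is reported for several other mammals. Nobody knows why. A recording of the length used for those species stops while the signal is still climbing, and understates the output.

E. coli mutants resistant to sulfonamides grow very slowly in the drug's presence. At two days, when resistance to most antibiotics is visible, their plates suggest that there is none. It takes about a week to get a fair answer.

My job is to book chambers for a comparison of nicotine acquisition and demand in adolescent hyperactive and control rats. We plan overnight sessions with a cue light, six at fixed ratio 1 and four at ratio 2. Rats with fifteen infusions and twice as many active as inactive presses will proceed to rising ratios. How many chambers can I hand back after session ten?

Handing them back makes one early score permanent, and whoever lags will be filed as unable. Session ten is my short recording, and a rat taking lots of nicotine on indiscriminate pressing may be my two-day plate. Such rats can discriminate during escalation, probably because scattered pressing stops paying, though practice and age increase too. If the hyperactive strain has more of them, I'd overstate its acquisition deficit and lose their demand curves.

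The evidence is limited and gives me no dependable number, so I'll reserve every chamber through escalation, and add saline groups for both strains. Fifteen infusions is arbitrary in sessions this long. My threshold will be the concurrent saline mean + t × SD/√n, the upper 95% limit, over matching three-session windows. Only low-intake rats and catheter failures will give up their places. The others advance, and any newly reaching 2:1 within a preset window become late acquirers, with their demand data included.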